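Dear student,

If narcoleptic mice collapse no less often after a brainstem drug infusion than after vehicle, it is tempting to call the drug useless. Yet the implant and vehicle infusion can nearly eliminate those episodes by themselves, possibly through stress. Even a good drug would seem to fail, as anything does when its control has left it no room to act. That brings me to your plan.

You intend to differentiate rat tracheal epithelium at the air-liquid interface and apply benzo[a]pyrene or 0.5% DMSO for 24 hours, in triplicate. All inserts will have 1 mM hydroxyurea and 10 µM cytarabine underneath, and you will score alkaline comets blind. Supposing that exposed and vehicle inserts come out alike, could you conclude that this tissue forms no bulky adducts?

Your comparison, too, is between two treated groups. Such groups can match because their common treatment has carried both a long way towards the outcome. The mice are pressed against a floor by the procedure, whereas your repair inhibitors may lift DNA breakage towards a ceiling. You could therefore declare a vulnerable tissue resistant, and a match would not justify your conclusion.

In human bronchial cultures differentiated this way, your concentrations raise vehicle damage, though monolayers tolerate them. We don't know why, and for rat trachea it is only a suspicion. Settle it by testing 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, with cytarabine at a hundredth of each, on both vehicle and exposed inserts. My first candidate would be 0.25 mM with 2.5 µM, which in bronchial tissue still reveals about 0.57 µg/cm² of benzo[a]pyrene. Use that dose, and reject any pair that is cytotoxic or drives controls beyond 20–30% tail DNA.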